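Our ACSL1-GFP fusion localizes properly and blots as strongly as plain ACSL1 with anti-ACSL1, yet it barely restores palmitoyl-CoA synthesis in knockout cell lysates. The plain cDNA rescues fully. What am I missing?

GFP is most likely interfering with catalysis, especially if it's on the C-terminus, where even a short tag can lower ACSL activity. ACSL1's C-terminal domain has to rotate between the two half-reactions, while targeting depends on the N-terminal region, so a fusion can be abundant and correctly localized yet barely active. Some C-terminal fusions do work, so test whether the tag is at fault in yours.

I'd take these steps in order.

1. Sequence the whole fusion if you haven't, since a cloning mutation could look identical. Check also that the blot band is near 105 kDa, the size of the intact fusion.
2. Remove GFP from that same plasmid, or insert a stop codon after ACSL1 if GFP follows it. Assay it beside the fusion and plain cDNA, using initial rates normalized to the ACSL1 signal. Recovery pins the problem on the tag.
3. Rebuild with a flexible glycine-serine linker of 15 to 20 residues and monomeric GFP, since ordinary EGFP can dimerize on membranes. Put GFP on the N-terminus and stop at ACSL1's last native residue, since a longer linker alone may not rescue a C-terminal fusion. Recheck activity and localization, because an N-terminal tag can disturb the membrane anchor.

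If that doesn't work, try a small HA or FLAG tag, also on the N-terminus, and test its activity against plain ACSL1 too. For rescue experiments, untagged ACSL1 with IRES-GFP is the safest choice and still lets you sort cells, whereas a downstream 2A peptide would leave extra residues on the C-terminus. You can then localize the untagged protein by immunofluorescence, using the knockout as your antibody control.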